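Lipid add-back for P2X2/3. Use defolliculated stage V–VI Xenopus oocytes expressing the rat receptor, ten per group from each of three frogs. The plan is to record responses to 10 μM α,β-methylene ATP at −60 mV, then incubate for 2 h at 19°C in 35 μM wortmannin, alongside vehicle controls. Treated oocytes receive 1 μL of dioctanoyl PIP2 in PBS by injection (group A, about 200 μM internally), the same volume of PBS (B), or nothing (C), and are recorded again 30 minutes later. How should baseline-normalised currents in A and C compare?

I can follow the pharmacology: 35 μM wortmannin inhibits PI 4-kinase as well as PI 3-kinase, depleting phosphoinositides and reducing P2X2/3 current, which soluble PIP2 should restore.

But could the injection itself damage the cells? An oocyte 1.2 mm across has a total volume of about 0.9 μL. A usual injection of 25–50 nL adds only a few percent and is well tolerated. Injecting 1 μL would double the volume inside a vitelline envelope that stretches little. I would expect rupture, extruded cytoplasm or leaks too large to clamp. Group B would suffer equally, revealing the damage without correcting it.

As written, then, C should give reduced but measurable currents relative to baseline and vehicle, while A will give few or no usable recordings, so no rescue can be read. I would check whether 1 μL is a transcription error and inject roughly 25 nL of 8 mM lipid, or 50 nL of 4 mM, to reach about 200 μM, matching the volume in B. With that correction, I expect A to recover towards baseline and exceed both B and C.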